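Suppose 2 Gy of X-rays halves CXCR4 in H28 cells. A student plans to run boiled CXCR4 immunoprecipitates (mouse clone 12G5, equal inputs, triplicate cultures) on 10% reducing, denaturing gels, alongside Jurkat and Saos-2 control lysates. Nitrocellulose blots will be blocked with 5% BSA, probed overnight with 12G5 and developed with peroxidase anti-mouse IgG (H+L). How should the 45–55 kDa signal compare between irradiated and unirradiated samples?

Halving CXCR4 will halve the band only if the band is CXCR4, so first consider what else could appear at 45–55 kDa. Cross-reaction of 12G5 with an unrelated cellular protein is conceivable, but a much larger source of false signal is built into the method.

Each immunoprecipitate contains mouse IgG, typically in microgram amounts and far in excess of the captured receptor. Boiling with reducing agent releases its heavy chain, which runs at about 50 kDa. The anti-mouse IgG (H+L) secondary binds this directly, along with the light chain near 25 kDa. Every sample receives the same amount of antibody, so these bands will be alike throughout.

The receptor itself will contribute little. Clone 12G5 recognises a conformational extracellular epitope that is largely destroyed by reduction and denaturation, and boiling also tends to aggregate CXCR4. The Jurkat and Saos-2 lysates contain no precipitating antibody, so they cannot control for heavy chain, and triplicates will simply reproduce it.

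An antibody-only precipitation, or a blot probed with secondary alone, would expose the artefact. To measure the receptor, the student could blot unboiled lysates with a rabbit antibody validated for denatured CXCR4, or use 12G5 in flow cytometry for surface levels.

The 45–55 kDa signal should be strong and about equal in irradiated and unirradiated samples, because IgG heavy chain will dominate it and conceal the real twofold fall.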